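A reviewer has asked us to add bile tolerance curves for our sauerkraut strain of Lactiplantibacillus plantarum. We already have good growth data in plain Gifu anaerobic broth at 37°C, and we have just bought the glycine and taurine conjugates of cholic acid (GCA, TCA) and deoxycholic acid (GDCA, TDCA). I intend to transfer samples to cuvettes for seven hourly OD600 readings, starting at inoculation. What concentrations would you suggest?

The usual choice is 0.1% across the board, but that much GDCA can make cultures in this broth set as they incubate, cutting your curve short. No blank corrects for an unrepresentative sample.

Run GDCA at 0.05% for your six hours, with GCA, TCA and TDCA at 0.1%. Although TDCA is also a deoxycholate conjugate, it remains usable at the full dose.

Support for these limits is slim. Beforehand, confirm hourly that each mixture pours and pipettes for the entire period, both with and without your strain, and go lower if necessary.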